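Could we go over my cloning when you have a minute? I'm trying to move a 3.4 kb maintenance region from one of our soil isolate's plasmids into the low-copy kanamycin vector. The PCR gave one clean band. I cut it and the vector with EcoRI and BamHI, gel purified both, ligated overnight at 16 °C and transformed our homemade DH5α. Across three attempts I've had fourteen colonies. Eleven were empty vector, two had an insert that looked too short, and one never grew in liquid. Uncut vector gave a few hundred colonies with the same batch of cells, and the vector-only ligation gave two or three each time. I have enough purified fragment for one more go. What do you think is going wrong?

My best bet is that your cells aren't competent enough. If those few hundred colonies came from a nanogram or more of uncut vector, you're at a few times 10^5 per µg at best, and you want 10^7 or better for this ligation. Your empties roughly match the vector-only background. Next I'd suspect poor insert ends or UV damage, and then an insert that E. coli dislikes, which the two short clones hint at.

1. Test the cells before using the last fragment. Transform 100 pg of pUC19, where 1,000 colonies in total means 10^7 per µg. Unless they pass comfortably, use commercial cells, ideally DH10B.

2. Check the sequence for internal EcoRI and BamHI sites, and make sure the primers have about six bases outside each site. Sequence the two short clones as well. An insert ending at an internal site explains itself, primer sequence on unrelated DNA means mispriming, and different deletions within the region suggest toxicity.

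3. Make more insert with a proofreading polymerase, so this needn't be your last go. Clean it up before digesting, then column purify, since it's a single band. Cut the vector out under blue light.

4. Ligate 50 ng of vector with a threefold molar excess of insert in fresh buffer, as the ATP goes off. Keep the vector-only control.

5. Transform 2 to 5 µl into 50 µl of cells, recover for 90 minutes in SOC and plate everything. Grow at 30 °C for up to two days, and screen by junction PCR, including the small, late colonies.

If good cells still give only empties and deletions, look at what the region encodes. A toxin needs its antitoxin and promoter intact, and partition or replication genes can interfere with the vector. I'd then adjust the boundaries or use a mini-F backbone with terminators flanking the insert. If it encodes a type IA ParB, which can spread past terminators and silence vector genes, try flanking lac operators as roadblocks, with lacIq on the backbone and no IPTG. If the restriction sites are the trouble, switch to Gibson assembly with 25 to 30 bp overlaps.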